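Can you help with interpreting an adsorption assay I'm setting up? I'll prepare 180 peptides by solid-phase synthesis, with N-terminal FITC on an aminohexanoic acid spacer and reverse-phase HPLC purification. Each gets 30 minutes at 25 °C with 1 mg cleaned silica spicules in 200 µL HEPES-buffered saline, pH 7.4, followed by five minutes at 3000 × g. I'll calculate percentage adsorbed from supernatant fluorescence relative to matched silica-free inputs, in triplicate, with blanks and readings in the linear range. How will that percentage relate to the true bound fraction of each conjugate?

Each conjugate is compared with its own input, so differences in brightness cancel, as does most loss to the tube. Fluorescent impurities would have to carry a substantial share of the signal to matter, which is unlikely after single-site labelling and HPLC purification. Even 5% nonbinding fluorescence would only make a true 80% read as 76%, enough to swap near ties. The dense spicules will pellet readily, and measuring buffered supernatant avoids both surface quenching and pH-driven changes in fluorescein signal.

Your percentage, 100 × (1 − supernatant/input) after blank subtraction, should therefore closely match the true bound fraction of each conjugate under these conditions.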